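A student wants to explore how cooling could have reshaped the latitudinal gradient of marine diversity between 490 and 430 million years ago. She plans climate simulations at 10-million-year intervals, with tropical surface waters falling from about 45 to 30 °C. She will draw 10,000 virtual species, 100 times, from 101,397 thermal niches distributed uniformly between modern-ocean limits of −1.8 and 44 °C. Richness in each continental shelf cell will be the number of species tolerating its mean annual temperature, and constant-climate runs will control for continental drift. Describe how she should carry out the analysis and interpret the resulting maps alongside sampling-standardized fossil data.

For each of the seven time slices, she should count the species tolerating each shelf cell's temperature, then map the median and spread across the 100 draws. Latitudinal averages give the gradient, and comparison with constant-climate runs separates cooling from continental drift.

Ranges placed uniformly between two limits overlap most near the middle, here about 21 °C. Tropical water at 45 °C therefore holds no species, whereas water at 30 °C holds many.

Could the modern ceiling create that rise if Ordovician organisms tolerated more heat? Richness scales roughly with the product of the distances to the two limits. Raising the ceiling to 50 °C still gives a roughly 2.7-fold tropical increase, and 55 °C gives about 1.7-fold. Erasing it would require a ceiling near 77 °C, far beyond animal life. The ceiling affects the size of the gain and whether the early tropics are empty, but the direction stands.

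She should then compare relative trends with sampling-standardized fossil richness in matching time bins and palaeolatitude bands, using only adequately sampled regions. The maps represent thermal capacity for diversity, so absolute counts need not match.

She should expect richness to peak at middle to high latitudes early on, then shift towards the equator as tropical shelves become habitable. A similar shift in the fossils, absent from the constant-climate runs, would support cooling as a driver of the changing gradient.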